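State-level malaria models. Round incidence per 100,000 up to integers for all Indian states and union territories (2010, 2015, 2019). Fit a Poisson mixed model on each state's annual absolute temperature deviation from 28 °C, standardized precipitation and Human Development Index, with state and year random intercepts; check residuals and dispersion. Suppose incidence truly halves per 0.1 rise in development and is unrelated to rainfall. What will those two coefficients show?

On the model's log scale, a halving per 0.1 of development corresponds to ln(0.5)/0.1, or −6.93 per unit, while no rainfall effect corresponds to zero.

Correlation among the predictors could make these hard to separate, but it would need to be strong. A correlation of 0.5 inflates standard errors by only about 15%, whereas 0.9 more than doubles them. India has both wet and dry states at high and low development, so near redundancy is unlikely. Development also rises with time, and sharing that trend with the year intercepts costs some precision, but the differences between states remain informative.

Rounding up flattens the relationship where incidence is around one per 100,000 or less. Most observations lie well above that, and high values carry more weight, so any attenuation should be small. Rates also need not have Poisson variance, and overdispersion could make a chance rainfall effect look significant. Your dispersion check should reveal this, in which case use a negative binomial model.

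Expect a development coefficient near −6.9 per unit, equivalent to −0.69 or a rate ratio of about 0.5 per 0.1 rise. The precipitation coefficient should be near zero, with a rate ratio near one per standard deviation.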